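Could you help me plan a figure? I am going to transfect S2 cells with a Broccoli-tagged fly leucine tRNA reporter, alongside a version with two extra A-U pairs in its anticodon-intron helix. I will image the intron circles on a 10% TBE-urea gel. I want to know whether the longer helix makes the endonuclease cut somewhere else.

Build the figure around junction sequences. This extension slows the circle without changing its junction, and both constructs run as doublets, for unknown reasons. The gel alone would therefore mislead you.

Predict each circle, counting any bases inserted within the intron. Reverse transcribe both RNAs, amplify with divergent primers, and align each sequenced junction to its own precursor. Before saying that a doublet shares one junction, try sequencing its excised bands separately, bearing in mind that carry-over can produce a match. Claim a moved cut only if exon bases are gained or intron bases lost.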